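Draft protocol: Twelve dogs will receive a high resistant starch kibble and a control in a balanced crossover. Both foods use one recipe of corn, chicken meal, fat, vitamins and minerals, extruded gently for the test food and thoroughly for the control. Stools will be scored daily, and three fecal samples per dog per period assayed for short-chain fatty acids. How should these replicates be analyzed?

Comments: Replication cannot help if the means of removing an ingredient makes the controls ill. Replacing starch with about 45% dextrose can do that, causing diarrhea, probably osmotic, whose low fatty acids, high pH and altered microbiota mimic a treatment benefit. Results vary by laboratory, so check any control's ingredients and stool scores. Your recipe has no sugar load to cause this, and the standard analysis applies.

1. Summarize the daily stool scores by diet as usual.
2. Divide each fatty acid concentration by the sample's dry matter fraction.
3. Average the three samples within each dog and period.
4. Compare diets within dogs, allowing for period, and give a confidence interval, since the difference may be small.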